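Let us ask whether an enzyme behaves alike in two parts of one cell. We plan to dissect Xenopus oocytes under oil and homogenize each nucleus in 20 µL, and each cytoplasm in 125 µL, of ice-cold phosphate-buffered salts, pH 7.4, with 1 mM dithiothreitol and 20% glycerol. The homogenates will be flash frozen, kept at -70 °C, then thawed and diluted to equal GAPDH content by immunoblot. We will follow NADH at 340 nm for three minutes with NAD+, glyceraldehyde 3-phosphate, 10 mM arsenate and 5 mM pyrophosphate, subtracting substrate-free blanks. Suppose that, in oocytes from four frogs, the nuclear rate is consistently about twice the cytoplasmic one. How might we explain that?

Because we have matched the amount of GAPDH, the faster nuclear rate cannot simply reflect more enzyme in the cuvette. The blanks remove substrate-independent changes in absorbance, and agreement among four frogs argues against an odd batch of oocytes.

We might wonder whether freezing and thawing damaged the enzyme more in one homogenate than in the other. To create this result, a single cycle would have to destroy about half the cytoplasmic activity while sparing the nuclear activity. Both samples, however, are flash frozen in the same buffer, with 20% glycerol to protect the protein and dithiothreitol to keep its active-site cysteine reduced. A nucleus of roughly 40 nL is diluted about 500-fold, and a cytoplasm of roughly 1 µL more than 100-fold, so both enzymes freeze in surroundings set mainly by that buffer. If anything, we would expect the nuclear sample, with less total protein, to be the more fragile, which would shrink the difference we see. Freezing is therefore an unlikely explanation.

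Dilution also tells us something about the cause. Freely dissociating metabolites should have lost most of their influence by the time we assay, so the difference probably travels with the protein. An immunoblot counts GAPDH subunits whether or not they are working. A larger share of the cytoplasmic subunits could be held by a tightly bound inhibitory partner or be outside active tetramers, or the two pools could carry different covalent modifications, such as phosphorylation or acetylation, that alter turnover or substrate affinity. Substrate titrations would help us distinguish a change in maximal rate from a change in Km.

We conclude that nuclear GAPDH is about twice as active per unit of enzyme protein under our assay conditions, most plausibly because the two pools differ in modification or stable association with other molecules.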